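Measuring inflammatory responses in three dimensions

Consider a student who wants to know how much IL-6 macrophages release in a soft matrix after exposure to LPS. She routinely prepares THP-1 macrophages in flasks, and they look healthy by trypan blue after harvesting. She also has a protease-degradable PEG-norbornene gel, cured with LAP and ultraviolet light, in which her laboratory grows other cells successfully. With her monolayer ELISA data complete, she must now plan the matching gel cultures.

The usual approach is to detach finished macrophages and mix them into the precursor, but many may then die, even under curing conditions that monocytes tolerate. Tolerance depends on cell state, so neither trypan blue before casting nor success with other cells guarantees survival. Free radicals are the suspected cause, although detachment injury and unsuitable adhesion ligands may contribute.

She should therefore encapsulate suspension monocytes and differentiate them inside the gel.

The precursor is made in PBS with eight-arm PEG supplying 7 mM norbornene groups, degradable crosslinker supplying 5 mM thiols, 2 mM laminin-derived adhesion peptide, and 2 mM LAP. Untreated monocytes are added at 5 million per mL. Thin gels of 20–40 µL are cured for two minutes at 365 nm and 10 mW/cm².

Each gel then spends 72 hours in 500 µL of RPMI with 10% serum and 200 nM PMA, while control gels receive no PMA. At least two washes and a change to PMA-free medium precede LPS. High unstimulated secretion calls for trying longer washes or a rest.

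Survival is counted in live/dead confocal stacks on days 1, 3, and 7, and IL-6 is expressed per viable cell. To confirm differentiation, about four pooled gels are digested in 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes, with pipetting every ten. The cells are pelleted at 150 × g for five minutes, stained for surface CD11b, then fixed, permeabilized, and stained for CD68. By flow cytometry, they should resemble macrophages made on plastic more than the untreated gel controls.

Support for this order is limited to THP-1 cells in one gel near 2.6 kPa, and laboratories report mixed outcomes. Check it by casting a few gels in each order and comparing survival, especially if your design requires pre-differentiated cells.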